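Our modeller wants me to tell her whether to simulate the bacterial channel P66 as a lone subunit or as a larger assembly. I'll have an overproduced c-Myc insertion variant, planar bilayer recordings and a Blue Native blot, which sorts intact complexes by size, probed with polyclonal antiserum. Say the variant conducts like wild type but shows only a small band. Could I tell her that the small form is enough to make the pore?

That argument needs the large complex to be absent, and my blot wouldn't establish it. Among overproduced, c-Myc-tagged P66 mutants, one looks small with antiserum yet shows a full-size complex with anti-tag. If mine is like that one, which remains to be seen, the current could come from assemblies I never detected. Nor can I rely on anti-tag alone, since it misses C-terminally tagged P66 on native blots.

I'll check membrane delivery and detergent solubility, then divide the same extracts between an antiserum blot and an anti-Myc blot. Untagged wild type at equal expression and a strain without P66 belong on both, and in the recordings and a cellular assay too.

If either antibody finds a specific full-size band, my case for a self-sufficient small pore collapses. If both find only small forms while wild type assembles fully, assembly or stability is probably impaired. Even then, a complex could have fallen apart in the gel. I'll send her the band patterns and conductance as separate findings, and advise against choosing a lone-subunit model on this evidence.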